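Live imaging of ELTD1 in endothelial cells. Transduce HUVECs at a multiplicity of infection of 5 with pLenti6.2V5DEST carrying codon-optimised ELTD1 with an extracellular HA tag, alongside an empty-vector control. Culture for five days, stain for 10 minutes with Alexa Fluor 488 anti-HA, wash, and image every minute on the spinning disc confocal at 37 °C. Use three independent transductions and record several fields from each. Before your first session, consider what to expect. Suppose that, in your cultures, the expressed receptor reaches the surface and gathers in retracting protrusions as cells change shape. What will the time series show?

Let's start with what live antibody labelling relies on: the tag must be accessible, stay attached to the receptor and move as it normally would. That is easiest with a single continuous polypeptide. ELTD1 is an adhesion GPCR, a family whose extracellular region can be cleaved at the GAIN domain, so we might be following a fragment that can leave the cell. But cleaved fragments generally remain tightly associated with the membrane portion. To lose our movie, most labelled molecules would have to shed within minutes, whereas gradual loss is much more likely.

We should also ask whether a bivalent antibody could cluster the receptor and drive it inside. Some uptake at 37 °C is likely, but a brief stain with no secondary antibody gives limited crosslinking. We would expect a growing minority of internal puncta, with plenty of surface label remaining early on. Because we label only once, newly delivered receptor will be dark, and this, together with bleaching, will dim the surface over a long recording.

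So we should see fluorescence outlining the transduced HUVECs, with brightness varying from cell to cell and little signal in the empty-vector control. As cells change shape, the label should concentrate in protrusions that are pulling back, giving bright tips, edges and trailing fibres that shorten over successive frames. One frame per minute is adequate for retractions lasting several minutes. Some fading and internal spots may develop, but the accumulation in retracting protrusions should be visible.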